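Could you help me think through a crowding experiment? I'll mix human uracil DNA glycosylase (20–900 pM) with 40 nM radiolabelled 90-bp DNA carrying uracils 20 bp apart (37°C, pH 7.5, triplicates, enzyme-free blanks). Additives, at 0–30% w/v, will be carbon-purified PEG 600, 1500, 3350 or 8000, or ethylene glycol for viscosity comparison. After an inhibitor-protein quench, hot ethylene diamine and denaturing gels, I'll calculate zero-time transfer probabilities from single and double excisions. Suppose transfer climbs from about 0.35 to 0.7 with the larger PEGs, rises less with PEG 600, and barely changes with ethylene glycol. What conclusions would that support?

The additives differ in chemistry as well as size, so one possibility is that PEG alters the enzyme or DNA through direct contacts or changed hydration. At equal weight concentration, however, PEG 600 supplies nearly as many ether units as the larger PEGs, while ethylene glycol lowers water activity more than any of them. An effect of the repeat unit should therefore be nearly complete with PEG 600, and an osmotic effect should be strongest with ethylene glycol. Neither matches the result. Chemistry could contribute, but explaining the whole trend would require substantial length-dependent binding, whereas excluded volume predicts it directly.

Viscosity is also unmatched. Ethylene glycol at 30% only roughly doubles it, while concentrated PEG 8000 raises it tenfold or more, so that control alone cannot exclude drag. However, transfer probability reflects competition between reaching the second site and escaping, and slowing both diffusive processes largely cancels. Cancellation need not be exact in polymer solutions, but going from 0.35 to 0.7 requires about a fourfold change in the odds of transfer. Similar results among larger PEGs of quite different viscosities also argue against drag as the main cause.

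The results would support the conclusion that crowding by larger PEGs roughly doubles the chance of excising both uracils, 20 bp apart, in one encounter. The likeliest explanation is that excluded volume keeps the enzyme near the DNA and favours productive re-engagement. The measurement does not separate sliding from hopping, or arrival at the second site from excision efficiency there, and it does not imply faster overall repair or an equally large effect in cells.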